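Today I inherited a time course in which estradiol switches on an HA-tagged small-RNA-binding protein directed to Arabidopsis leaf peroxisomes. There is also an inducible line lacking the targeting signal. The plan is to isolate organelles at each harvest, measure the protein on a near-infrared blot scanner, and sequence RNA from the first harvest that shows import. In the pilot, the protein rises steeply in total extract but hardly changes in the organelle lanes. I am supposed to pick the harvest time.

If I wait for a bright organelle band, I may wait through the whole period of delivery. An HA fusion can be abundant in the leaf and bring RNA into peroxisomes while very little of it remains there. A better scanner still measures only what remains, and an antibody against the protein may look equally poor. I do not know whether this fusion behaves that way, since the precedent is slim and the mechanism unsettled.

So I need a time course of cargo. I will induce both lines together, purify their peroxisomes in parallel, and measure an established small RNA partner by RT-qPCR in biological replicates. At each harvest I will verify that both extracts contain it and that marker recovery matches. My choice will be the earliest time when it consistently shows up in peroxisomes from the targeted line alone.

I will also stop reading fusion and marker from one lane. The fusion gets its own membrane and a larger load, set by titration and noted in the legend. A dim band will not overrule clear cargo arrival.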